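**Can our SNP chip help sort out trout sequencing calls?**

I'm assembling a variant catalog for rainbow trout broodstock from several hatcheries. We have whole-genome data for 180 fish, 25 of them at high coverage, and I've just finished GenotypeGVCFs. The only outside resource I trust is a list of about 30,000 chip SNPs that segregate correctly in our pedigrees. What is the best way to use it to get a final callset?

**Best answer**

Chip markers earn their place through probe hybridization and inheritance checks, whereas the annotations in your VCF come from aligning short reads. A perfectly good chip SNP can therefore sit where your reads map ambiguously, especially in a duplicated genome like trout's.

That matters because variant quality score recalibration (VQSR) learns from your annotations at the listed positions. Hand it the entire chip and it treats the badly measured sites as good examples. At 99.9% sensitivity it may also reject only one truth site in a thousand, so even a few percent of bad ones pull the threshold far down. Adding better training sites won't lift that obligation. Clean the list instead:

1. Pull the chip positions from your raw VCF with their annotations intact.
2. **Drop every record with QD < 2, FS > 60, MQ < 40 or SOR > 3.** Plot the distributions to see whether these limits suit your data, and count what remains.
3. Pass the remainder to VariantRecalibrator as both training and truth. The prior is −10 log10(1 − p), or about 13 for 95% confidence.
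4. Use the raw VCF as input, starting with DP, QD, FS, SOR, MQ, MQRankSum, ReadPosRankSum and InbreedingCoeff.
5. Run ApplyVQSR at 99.9%.

The evidence for this is indirect and may not carry over to fish, so test it. Make two more callsets, one by plain hard filtering and one by VQSR with the entire chip, and set aside SNPs common to all three. From your high-coverage fish, build a benchmark of hard-filtered SNPs with no missing genotypes and at least two copies of the minor allele. Skip the 20% heterozygosity cap used for inbred lines. Each method's leftover SNPs should recover the benchmark's principal component clusters and approach its linkage disequilibrium decay. Smeared clusters or quicker decay call for a stricter tranche.

If your stocks are extremely divergent, plain hard filtering may serve about as well.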